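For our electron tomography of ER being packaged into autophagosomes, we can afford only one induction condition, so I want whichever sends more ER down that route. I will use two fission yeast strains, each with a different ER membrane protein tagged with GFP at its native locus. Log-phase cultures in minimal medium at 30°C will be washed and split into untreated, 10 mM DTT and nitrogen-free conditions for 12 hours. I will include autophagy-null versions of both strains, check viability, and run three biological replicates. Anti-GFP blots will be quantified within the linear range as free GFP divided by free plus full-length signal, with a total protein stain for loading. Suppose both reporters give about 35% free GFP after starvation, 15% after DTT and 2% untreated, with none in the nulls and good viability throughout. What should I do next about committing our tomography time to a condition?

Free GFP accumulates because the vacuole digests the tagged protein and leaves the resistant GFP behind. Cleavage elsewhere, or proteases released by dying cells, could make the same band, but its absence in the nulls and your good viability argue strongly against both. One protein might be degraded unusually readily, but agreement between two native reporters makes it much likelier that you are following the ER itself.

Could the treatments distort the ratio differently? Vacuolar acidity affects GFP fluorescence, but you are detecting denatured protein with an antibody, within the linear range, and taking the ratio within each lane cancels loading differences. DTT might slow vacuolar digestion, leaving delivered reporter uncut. Would any of your controls show that? Uncut reporter inside the vacuole runs in the same band as reporter still in the ER. Both proteins depend on the same proteases, and the nulls give no free GFP either way, so every control could pass while DTT was undercounted.

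Your numbers cannot reveal the size of that bias. Experiments in yeast have found that DTT near this dose can inhibit vacuolar proteolysis, and that it can give less cleavage than starvation while producing more autophagosomes with membrane cargo. Evidence for that reversal is thin and its cause unproven, so either condition could still win.

Hold the booking and measure capture directly. Put a fusion-defective strain such as fsc1Δ through the same three conditions for twelve hours, so that autophagosomes accumulate, and examine ordinary thin sections by electron microscopy. Count only autophagosomes enclosing a membrane ring, the likely ER cargo, since totals would include bulk autophagy. Score more than fifty cells per condition, chosen by the same rule throughout. Give the tomography time to whichever treatment yields more of these double rings per cell.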